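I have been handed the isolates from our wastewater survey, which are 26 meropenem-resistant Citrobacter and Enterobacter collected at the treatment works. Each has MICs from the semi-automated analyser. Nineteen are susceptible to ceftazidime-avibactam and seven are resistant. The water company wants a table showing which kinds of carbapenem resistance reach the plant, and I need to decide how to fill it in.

The natural first move is to assign metallo-β-lactamases (MBLs) only among the seven, since avibactam does not inhibit them. But MBLs need zinc, and standard media apparently hold too little for some active producers to look resistant. Broth microdilution could repeat the same error.

For the nineteen, I will pencil in KPC, OXA-48-like enzymes, or ESBL or AmpC with porin loss, and mark MBLs as less likely but still possible. Then all 26 get PCR for NDM, VIM and IMP, which is what the table really depends on.

A susceptible carrier might simply have a broken gene, so I must check activity before blaming zinc. I will incubate 10 µg meropenem disks for four hours in suspensions with and without 5 mM EDTA, then overnight on susceptible E. coli. If the plain suspension inactivates meropenem and EDTA widens the zone by at least 5 mm, that indicates an MBL. Otherwise I will sequence the gene, remembering that a serine carbapenemase can mask the EDTA effect. Each MBL carrier's susceptible result gets marked unreliable.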